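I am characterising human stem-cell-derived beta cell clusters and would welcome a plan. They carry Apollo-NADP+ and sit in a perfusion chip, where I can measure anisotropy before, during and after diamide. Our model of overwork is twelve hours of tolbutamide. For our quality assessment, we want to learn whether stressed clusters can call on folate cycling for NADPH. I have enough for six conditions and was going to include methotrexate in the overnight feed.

The most important change is to separate the additions. Let tolbutamide act for all twelve hours, and introduce methotrexate one hour before imaging. Overnight methotrexate can inhibit NAD kinase too. If that stops stress from enlarging the NADP+ pool, folate-dependent clusters could look unaffected. A one-hour stress would not solve this, since the dependence may take longer to develop.

Use four conditions for stressed and unstressed clusters, each with late methotrexate or vehicle. Use the fifth for overnight co-treatment and the sixth for stress with final-hour UK5099, your control for slowed recovery. Stagger the starts.

Confirm that oxidation levels off and unstressed clusters recover in your chip. Let each fit find its own endpoint, then subtract the pre-diamide baseline. A lower plateau with late methotrexate, specific to stress, supports folate dependence even when the time to half recovery is unchanged. Check absolute baselines and diamide responses too.

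This schedule is extrapolated from eight-hour glibenclamide stress, so pilot doses and timing in your clusters. Attributing any overnight difference to NAD kinase would require NADP pool measurements.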